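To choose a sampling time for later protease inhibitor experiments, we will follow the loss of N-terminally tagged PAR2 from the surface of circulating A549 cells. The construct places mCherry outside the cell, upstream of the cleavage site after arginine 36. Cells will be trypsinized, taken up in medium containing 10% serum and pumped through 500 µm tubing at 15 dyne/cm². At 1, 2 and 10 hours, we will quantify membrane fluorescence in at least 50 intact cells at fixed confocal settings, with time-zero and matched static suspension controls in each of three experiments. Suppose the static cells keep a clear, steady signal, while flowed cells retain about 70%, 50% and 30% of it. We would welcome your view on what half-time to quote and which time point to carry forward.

Quote a half-time of about 2 hours, and carry the 2-hour point forward.

Give this as the observed time to 50% signal, because the decline slows: a single exponential would leave about 3% at 10 hours, against your 30%. At 2 hours, the loss is large enough for protection by an inhibitor to show clearly, without prolonged pumping.

Could flow simply tear off the mCherry? A stress of 1.5 Pa on a protein a few nanometres across exerts very roughly 0.0001 pN, far below the force needed to unfold it or break its backbone. Scoring intact cells excludes gross damage, and the steady static signal shows that the loss depends on flow.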